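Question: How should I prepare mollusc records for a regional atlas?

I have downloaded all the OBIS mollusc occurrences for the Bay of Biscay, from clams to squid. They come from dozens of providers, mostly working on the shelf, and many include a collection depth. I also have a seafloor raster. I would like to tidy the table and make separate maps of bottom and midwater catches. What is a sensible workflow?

Best answer: Your shelf clams were collected right at the seabed, where a slight error in position, depth or raster can put them underground. Deleting everything deeper than its pixel can cost a shelf compilation about half its records with depths, and leave few bottom catches. Those records are not necessarily wrong.

Run two checks and give each its own count. First, exclude records reported deeper than 500 m but located inside the 500 m contour. Expect this to remove well under one percent, since it misses errors within a zone.

Second, calculate d = collection depth − raster depth, both positive downward, and choose a tolerance t from the reported depth accuracy. Map d < −t as midwater and |d| ≤ t as bottom. Flag d > t and keep those rows for general distribution maps, along with rows lacking depth. Tally coastal points without pixels separately.

Experience varies between groups, so try a random sample with several values of t. Then see where the clams landed. If many are flagged, blank areas in your atlas may reflect the filtering.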